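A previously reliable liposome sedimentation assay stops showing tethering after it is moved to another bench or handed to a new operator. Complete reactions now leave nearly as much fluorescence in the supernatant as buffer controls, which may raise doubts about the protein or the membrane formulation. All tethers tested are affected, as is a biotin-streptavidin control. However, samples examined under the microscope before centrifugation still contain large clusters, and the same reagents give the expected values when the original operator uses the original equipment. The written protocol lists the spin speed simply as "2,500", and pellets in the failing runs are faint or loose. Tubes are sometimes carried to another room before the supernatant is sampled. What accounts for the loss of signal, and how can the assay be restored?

The spin is almost certainly too weak, most likely because "2,500" meant × g and is being set as rpm, only about 600 × g in a typical microcentrifuge. Visible clusters and the failed biotin-streptavidin control put the fault after tethering.

- Check the original centrifuge's units and match its g force, time and temperature. If it really was rpm, convert using each rotor's radius.
- Carrying tubes may also resuspend loose pellets. Use gentle braking and sample immediately beside the centrifuge, from a fixed depth.

To confirm, split one biotin-streptavidin reaction between both centrifuges, sampling before and after carrying. If the new machine still underperforms, increase the force stepwise until clusters pellet while buffer controls stay suspended. Then write the force, rotor, time and sampling method into the protocol.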